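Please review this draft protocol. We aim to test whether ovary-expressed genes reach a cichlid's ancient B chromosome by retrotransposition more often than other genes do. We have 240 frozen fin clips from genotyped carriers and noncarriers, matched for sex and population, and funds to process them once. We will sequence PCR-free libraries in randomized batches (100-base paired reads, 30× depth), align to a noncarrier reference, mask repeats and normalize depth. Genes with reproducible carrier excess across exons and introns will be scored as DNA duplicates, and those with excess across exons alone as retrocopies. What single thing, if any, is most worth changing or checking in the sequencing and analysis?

Your design handles the usual sources of false depth differences well. PCR-free libraries and randomized batches limit technical bias, matching limits sex and population effects, and 30× across 240 fish gives ample power to detect an extra copy. Fin tissue is also suitable, provided it retains the B, since you are counting DNA copies.

The harder step is reading a lack of intronic excess as a lack of introns. That holds only if reads from B-linked introns align to the noncarrier reference about as well as reads from B-linked exons. On an ancient B, a gene that arrived as a complete DNA duplicate may have accumulated substitutions, indels and transposon insertions throughout its introns, while selection preserved its exons. Its intronic reads would then be clipped, left unmapped or lost to repeat filtering, while its exonic reads still piled onto the parent gene. You would score it as a retrocopy, reproducibly across carriers.

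That error need not cancel between your gene classes. If ovary-expressed copies are more often kept functional, as is plausible for a chromosome that benefits from drive in female meiosis, they would show the greatest contrast between exon and intron conservation. You could obtain your predicted enrichment with no difference in retrotransposition. How often this happens depends on divergence you have not yet measured, and greater depth would not remove it.

The two origins do leave different structures. A retrocopy joins exon directly to exon, whereas a DNA duplicate retains intervening sequence, however diverged. Your 100-base pairs, pooled across carriers, should cover those boundaries deeply, so you need not alter your single sequencing run.

The depth-only rule carries a real risk of manufacturing your result, so change the classification. Call a retrocopy only when carrier-specific exon–exon junctions support it, searching all reads, including clipped and unmapped ones, and leave exon-only excess without such junctions unclassified.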